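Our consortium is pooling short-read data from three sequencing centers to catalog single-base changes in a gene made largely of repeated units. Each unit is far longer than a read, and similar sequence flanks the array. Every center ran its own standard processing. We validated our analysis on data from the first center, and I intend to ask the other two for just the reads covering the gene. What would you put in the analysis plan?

Change the request to complete read sets. A regional slice contains only what that center's aligner chose to put there. Reads sent elsewhere are gone, while reads borrowed from similar sequence will masquerade as variants. Mapping every slice to the same unit preserves those errors, so processing differences could look like cohort differences.

First, compare each center's headers with the validated aligner, version, options, and reference. Unless all four are identical, remap all reads to the whole genome with the validated pipeline. Where raw files are unavailable, regenerate paired FASTQ from the full BAM after grouping by read name. Exempt a center only when a pilot subset yields the same calls with and without remapping. That pilot is useful because the effect has been examined very little.

Next, collect reads from the array alone, including multimappers, align them to a single unit, and call variants at fractions as low as about 1%. Mark sites where reference copies differ as possible artifacts.

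Finally, check some samples from every center by repeat-specific amplicon sequencing, and report accuracy separately for each.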